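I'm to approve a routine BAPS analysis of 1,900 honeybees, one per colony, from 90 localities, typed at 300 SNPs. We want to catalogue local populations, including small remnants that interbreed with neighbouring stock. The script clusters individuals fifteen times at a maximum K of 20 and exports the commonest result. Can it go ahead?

Those fifteen votes come from similar beginnings, so they may just repeat one omission. I'm reminded of a trapped bead that carries opposing motors but keeps pulling one way until it is tumbled, probably because the same motors stay against the track.

My fixed placement is the ceiling, which keeps BAPS's opening partition coarse. That can hide small, weakly separated clusters in big microsatellite samples. I suspect our SNPs could lose the remnants likewise.

I'll revise the script to check. It will first cluster localities, ten times at K = 30, saving the best log marginal likelihood. Any individual result below that, on identical data and model, is demonstrably inferior. It will then try ceilings of 100, 300, 500 and upward until scores catch up and stop improving, and export the highest-scoring partition.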